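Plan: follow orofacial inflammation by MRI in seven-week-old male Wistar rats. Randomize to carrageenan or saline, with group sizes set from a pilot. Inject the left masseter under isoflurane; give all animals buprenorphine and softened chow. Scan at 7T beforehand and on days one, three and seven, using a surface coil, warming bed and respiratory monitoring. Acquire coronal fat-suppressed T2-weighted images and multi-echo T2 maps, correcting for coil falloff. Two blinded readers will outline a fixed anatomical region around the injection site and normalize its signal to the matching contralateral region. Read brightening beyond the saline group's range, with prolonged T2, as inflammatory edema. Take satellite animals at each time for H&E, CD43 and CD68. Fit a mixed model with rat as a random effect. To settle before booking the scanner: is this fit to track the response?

Brightness on a T2-weighted image reflects the amount and mobility of tissue water, together with fat content and distance from the receiving coil. Carrageenan should increase muscle water through vascular leakage, so the question is whether anything else in the cheek could produce the same appearance.

Injected fluid and needle injury are the obvious alternatives. Both occur in the saline group, and a small saline volume should be largely absorbed by day one. Carrageenan may hold some water locally, which saline would not reproduce, but a small deposit is unlikely to explain change across the surrounding muscle. The satellite sections will also show whether leukocytes and macrophages accompany the signal, and whether fiber necrosis or bleeding contributes. Fat is suppressed in the weighted images, and substantial fatty replacement is implausible within a week in young rats. Coil placement could brighten one cheek, but falloff is corrected, and the additional requirement for prolonged T2 is largely independent of receive sensitivity.

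The response could instead be understated. Altered chewing or a bilateral reaction might affect the opposite masseter and shrink the normalized ratio. However, baseline scans, saline animals and absolute T2 values would reveal a drifting reference. Buprenorphine and isoflurane may modify inflammation somewhat, but both groups receive them, and they are unlikely to abolish carrageenan edema. Growth and softened chow are likewise shared. The earliest peak may precede day one, so the schedule describes persistence and resolution rather than onset.

If carrageenan caused no inflammation beyond the injection injury, the treated muscles should mostly fall within the saline range, with similar T2 values and no excess infiltrate. The design can therefore distinguish a response from its absence, and none of the risks considered is strong enough to justify altering it. The study is fit to track inflammatory edema over the chosen days, and the scanner can be booked as planned. Confidence is high, since the interpretation rests on agreement between signal, relaxation time and histology.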